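Anyone assaying tagged protein in virus-like delivery particles would assume that light above the buffer blank comes from the tag. I read today that untagged particles can give signal too, possibly by weakly activating the detection enzyme. What I take from this is that a blank missing the whole carrier hands the carrier's contribution to the feature under study.

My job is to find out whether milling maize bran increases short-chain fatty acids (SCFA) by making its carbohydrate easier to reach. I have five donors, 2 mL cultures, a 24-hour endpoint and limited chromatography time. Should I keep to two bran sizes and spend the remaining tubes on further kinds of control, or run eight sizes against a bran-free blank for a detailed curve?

My carbohydrate is like the tag, and it too comes on a particle. Every step along an eight-size curve would change both reachable food and bare surface, so even a beautiful curve could overcredit access.

I'll take two sizes. Inert particles can themselves push SCFA up modestly, more when finer, and a day in 5% glucose needn't erase that. Since other labs get mixed results, I need my own measurement. The spare tubes get washed glass beads in both sizes at 0, 20, 100 and 500 mg, all with equal glucose so that there is something to ferment. I'll model size and mass within donors, and see how much of the bran gap glass reproduces at similar area.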